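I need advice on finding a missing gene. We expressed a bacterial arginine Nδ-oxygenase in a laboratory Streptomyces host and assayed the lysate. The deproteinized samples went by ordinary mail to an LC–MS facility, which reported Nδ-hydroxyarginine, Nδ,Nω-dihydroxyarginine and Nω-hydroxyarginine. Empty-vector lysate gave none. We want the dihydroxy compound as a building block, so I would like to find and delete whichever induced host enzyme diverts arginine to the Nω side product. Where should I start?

The natural first move is to shortlist host oxygenases and knock them out, but there may be no gene to find. Your desired product can turn back into monohydroxyarginine unaided. Days in the mail could both create the side product and depress your apparent yield. The empty-vector sample had no dihydroxy compound, so it cannot test this.

Before cloning, run the assay at the facility and inject immediately after quenching and removing protein. Add an internal standard and distinguish the isomers using fragments validated with authentic compounds. Then store those vials on the bench and repeat the measurement later that day, the next day and a week on.

If Nω-hydroxyarginine increases at the expense of the dihydroxy compound (D), estimate how much that explains. Obtain k from D(t) = D₀exp(−kt), take f as Nω gained per D lost, and compare f·k·∫D dt over incubation and handling with the fresh Nω concentration. Use calibrated responses, and remember that k may differ in active lysate.

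A clear surplus justifies the gene search. Otherwise, work on faster product recovery first.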